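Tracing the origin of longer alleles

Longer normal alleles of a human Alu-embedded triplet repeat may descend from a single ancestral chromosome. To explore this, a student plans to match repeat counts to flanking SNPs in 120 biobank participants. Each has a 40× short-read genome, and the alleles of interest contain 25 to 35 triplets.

Take only the SNP haplotypes from these genomes. Although such alleles fit inside a read, few reads span them, and standard callers can disagree with long-read amplicons for most carriers. The evidence covers just one locus, but missed alleles can pass unnoticed as homozygotes.

Obtain DNA from every participant compared, amplify from unique flanks, and sequence deeply with long reads. Hold the basecalling model and repeat boundaries constant. Because nanopore bias survives high coverage, verify a subset by capillary sizing before reporting exact lengths or judging other callers against them.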